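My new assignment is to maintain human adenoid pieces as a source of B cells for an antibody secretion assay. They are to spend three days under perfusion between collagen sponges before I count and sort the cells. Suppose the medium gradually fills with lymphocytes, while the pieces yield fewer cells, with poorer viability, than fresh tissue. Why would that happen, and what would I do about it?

That is how adenoid behaves in this mount, and tonsil does the same. Immune cells escape during perfusion and viability drops, which would drain the population I need to sort. Embedding in 0.5% agarose keeps more cells in the tissue and more of them alive.

The reason is unsettled: the gel might confine cells that flow would carry off, or it might cushion the tissue against shear and squeezing. Counting live cells per piece will tell me how much I've lost, but it cannot choose between those explanations. The benefit doesn't depend on my choosing.

For each chamber I'll surround four 3 mm cubes with 300 µL of the agarose at 40 °C and wait for it to solidify. Then I'll use 10 mL of medium, moving 3 mL in and out at 1 mL/min with five-second rests, until day three.

Even a later depletion experiment wouldn't require unwrapping the pieces, since a few anti-CD19 CAR T cells reach embedded tonsil and reduce its B cells in about 48 hours. I'll embed from the first run.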